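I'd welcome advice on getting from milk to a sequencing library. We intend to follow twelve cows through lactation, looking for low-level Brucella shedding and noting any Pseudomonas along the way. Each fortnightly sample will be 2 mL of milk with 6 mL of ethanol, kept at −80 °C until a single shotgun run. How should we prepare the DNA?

Before choosing, notice that your material will have had a treatment that seems incompatible with later enrichment. Such incompatibilities are often assumed too readily, because a separation may need just one durable property. Biotin-tagged tissue sections, for instance, get discarded after an avidin-based colour stain, yet can still give much the same captured proteins, probably because hot detergent frees the tag.

For you, the enrichment at stake is selective lysis of cow cells followed by a nuclease. Reject it for fear that ethanol has exposed the bacterial DNA, and host sequence will swamp the run, making light shedding look like none.

In fact, HostZERO can recover detectable Brucella from milk stored your way at a few tens of cells per millilitre. Why is unknown, and the support covers only that species and kit, but depletion is the better first choice. Spin 4 mL at 16,000 × g, draw off the ethanol completely, take up the pellet in 200 µL of PBS, deplete, and only then bead beat.

Try it first against undepleted halves, using unspiked milk and milk spiked with each target before preservation. Adopt it if their read shares increase and clearly exceed background. Sequence a blank for every kit before believing any rise in Pseudomonas, because reagents can supply that family's DNA.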